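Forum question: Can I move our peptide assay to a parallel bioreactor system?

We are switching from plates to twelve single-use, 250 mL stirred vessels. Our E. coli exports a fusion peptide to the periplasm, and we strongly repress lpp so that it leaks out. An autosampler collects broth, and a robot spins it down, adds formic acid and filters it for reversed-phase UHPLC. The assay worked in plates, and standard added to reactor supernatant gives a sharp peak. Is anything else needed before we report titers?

Best answer: Divert some supernatant before the robot adds acid or filters it, and quantify that on a Tricine SDS gel. Stirred cultures with strong Lpp depletion shed outer membrane vesicles, which probably carry the peptide through acid treatment and onto your filter. UHPLC could then miss nearly all of it. Your added standard is free in solution, so it cannot test this, and plate samples can assay correctly while reactor samples fail.

Heat the untreated supernatant in SDS sample buffer. Load several dilutions alongside a purified peptide series and a preinduction sample, stain with Coomassie, and measure the intact band within the standards' linear range. Micrograms in the band divided by microliters of original supernatant loaded gives g/L.

Put the same early, middle and late samples through the robot's procedure. Report gel titers until the two methods agree within replicate error throughout, and recheck after changing medium, scale or knockdown strength. The evidence is limited to one peptide and host, so this comparison is how you learn whether yours is affected.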